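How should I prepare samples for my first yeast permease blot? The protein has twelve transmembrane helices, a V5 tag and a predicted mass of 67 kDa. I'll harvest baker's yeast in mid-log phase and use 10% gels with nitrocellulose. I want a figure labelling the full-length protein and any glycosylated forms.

You have to unfold an awkward molecule and then claim that what you see was there beforehand. Vigorous processing often causes a second transformation, so one species comes out looking like several. Synthetic chemists get this when heating amino esters with base to link them: pure ingredients give mixed stereoisomers, probably because the base also removes protons at the stereocentres.

For you, the risky step would be the customary hot SDS lysis. It could drain the monomer band and supply a convincing extra one for your figure.

Multipass proteins extracted straight into SDS can mostly aggregate even at 65°C, giving a clean band only about a quarter higher than the monomer. It can land just above prediction, like a glycoform, while the real monomer runs below, sugars included. I can't say that your permease will do this, so compare two preparations before labelling anything.

Break the cells cold with protease inhibitors, and pellet membranes at 100,000 g for 30 minutes. Extract overnight at 4°C in 1% dodecyl maltoside, spin again, and leave the supernatant in reducing SDS buffer overnight at room temperature. Load it next to a hot SDS extract. Upper bands that build up there as lower ones dwindle are probably aggregates.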